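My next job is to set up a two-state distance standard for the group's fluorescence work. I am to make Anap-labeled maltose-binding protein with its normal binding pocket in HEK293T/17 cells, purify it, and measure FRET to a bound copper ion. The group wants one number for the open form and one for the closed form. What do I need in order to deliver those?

Before I label any tube "open," I must see maltose move its FRET. Washing won't guarantee that state, because this protein from these cells can read closed and unresponsive even after ion exchange. I'll compare quenching with and without saturating maltose, correcting against a construct with no acceptor site. The 295/237 donor/acceptor pair should shorten by roughly 8 Å, or 322/309 lengthen by roughly 4 Å. If mine does, I'll keep it. If it stays closed, I'll make the pocket mutant W340A, which reads open without sugar and closed in 10 mM maltose.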